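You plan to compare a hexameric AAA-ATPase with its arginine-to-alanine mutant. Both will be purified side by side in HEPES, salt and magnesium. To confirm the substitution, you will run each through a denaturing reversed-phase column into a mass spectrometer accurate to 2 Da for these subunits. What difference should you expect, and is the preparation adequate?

**Model answer:** One residue might seem too small a change to detect, but 2 Da accuracy is ample for this substitution.

The plan does put unlike samples through a single procedure, which can flatter whichever it suits. In neuroscience, the rule for picking time points can similarly decide whether recorded or simulated activity shows the clearer pattern. For AAA-ATPases, omitting nucleotide during purification can create or mask a functional defect despite a brief later dose of ATP, so activity and binding comparisons call for preparations with and without ADP.

To mislead here, that history would have to change the quantity measured. These proteins may well differ in folding, assembly or bound nucleotide, but denaturation removes all three, leaving the mass of the chain. The single purification is adequate. Run it as planned, and expect the mutant subunit to be about 85 Da lighter.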